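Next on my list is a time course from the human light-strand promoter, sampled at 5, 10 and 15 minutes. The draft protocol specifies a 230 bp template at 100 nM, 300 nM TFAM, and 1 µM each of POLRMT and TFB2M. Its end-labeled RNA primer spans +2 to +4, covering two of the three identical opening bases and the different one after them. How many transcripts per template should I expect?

Before borrowing a standard figure, I notice that this primer seems to have been designed by inspection, with a unique last base to fix its place on a repeat. That reasoning serves for long oligonucleotides annealing in solution. One only three bases long depends heavily on the enzyme, so an unambiguous match can still be a bad substrate, and every chain that it fails to start goes uncounted.

These protein concentrations ought to support about 5–10 transcripts per template. But the +2 to +4 trimer happens to prime poorly here, so I expect a lower number, with no sound way to say how much lower. I would be recording a well-activated promoter as sluggish.

I'll amend the protocol to use the trinucleotide for +1 to +3, carrying its label on the 5′ phosphate. For reasons still unknown, this plain homopolymer is extended efficiently and specifically. Trimming to a dinucleotide is no alternative, because that does slip, and can also turn into the same unproductive +2 to +4 trimer. Once I have checked the run-off length with all four NTPs, I'll find the primer concentration at which yield plateaus, make sure that it exceeds the product, and run the time course there.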